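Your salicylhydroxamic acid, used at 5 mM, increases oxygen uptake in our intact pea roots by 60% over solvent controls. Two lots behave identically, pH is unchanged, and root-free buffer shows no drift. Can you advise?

The likeliest cause is stimulation of cell wall peroxidases. Besides inhibiting the alternative oxidase, salicylhydroxamic acid (SHAM) can promote peroxidase reactions that consume oxygen, a known complication in intact roots, including pea. This can easily outweigh the inhibition you're trying to measure. Your checks make a faulty lot, a pH effect or oxidation in the buffer unlikely.

The quickest test is to incubate roots in buffer for your usual assay time, remove them, and add 5 mM SHAM to that buffer. Oxygen uptake, especially with 0.2 to 1 mM NADH added as a reductant, points to released peroxidase. Include NADH alone and a boiled sample as controls. A negative result doesn't exclude enzyme bound to the walls, so also test whether catalase, at around 1,000 units per mL, reduces the stimulation in intact roots.

For your next experiment, I'd switch to n-propyl gallate, titrating from about 0.1 to 1 mM with fresh stock and matched solvent controls. It inhibits the alternative oxidase and generally avoids this stimulation, although it needs its own root-free blank. Rinse the roots, let them recover from handling in aerated buffer for about 30 minutes, and replace the buffer just before measuring.

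If you need to keep SHAM, run a series from about 1 to 25 mM, with and without 0.5 mM KCN. Stimulation can dominate at low concentrations and give way to inhibition higher up, but high doses can also inhibit the cytochrome pathway. Cyanide blocks peroxidases too, so SHAM turning inhibitory in its presence would fit this explanation. Keep cyanide stocks alkaline and work in a fume hood.

With either inhibitor, report the portion of cyanide-resistant uptake that it removes as alternative oxidase capacity. Electrons redistribute between the pathways when one is blocked, so measuring actual activity in uninhibited roots requires oxygen isotope discrimination.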